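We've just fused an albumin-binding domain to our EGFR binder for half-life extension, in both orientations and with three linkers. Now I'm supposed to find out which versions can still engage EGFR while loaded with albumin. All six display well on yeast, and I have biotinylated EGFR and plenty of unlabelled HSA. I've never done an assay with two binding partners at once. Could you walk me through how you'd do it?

Run an ordinary EGFR titration with and without saturating HSA, including the unfused binder as a control.

Preincubate 100,000 yeast per tube with 10 µM HSA for 30 minutes. Add EGFR at roughly 0.1 to 300 nM, in excess over displayed binder, and equilibrate for two hours or longer. Wash cold, then stain with SA-PE and your display-tag antibody. Keep HSA present throughout so the domain stays loaded, and block with casein, since BSA can bind some albumin-binding domains.

Confirm loading too, because a dead albumin-binding domain would look like a winner. Dye-label some HSA and check that its signal at 100 nM survives saturating EGFR.

Choose the versions that retain HSA with the least change in EGFR affinity and display-normalized plateau, then retest those at a physiological 600 µM HSA. That much albumin may brighten binders while negatives stay dark, hiding partial competition. At each HSA concentration, judge the fusions against the unfused binder and ideally an unrelated EGFR binder without albumin affinity.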